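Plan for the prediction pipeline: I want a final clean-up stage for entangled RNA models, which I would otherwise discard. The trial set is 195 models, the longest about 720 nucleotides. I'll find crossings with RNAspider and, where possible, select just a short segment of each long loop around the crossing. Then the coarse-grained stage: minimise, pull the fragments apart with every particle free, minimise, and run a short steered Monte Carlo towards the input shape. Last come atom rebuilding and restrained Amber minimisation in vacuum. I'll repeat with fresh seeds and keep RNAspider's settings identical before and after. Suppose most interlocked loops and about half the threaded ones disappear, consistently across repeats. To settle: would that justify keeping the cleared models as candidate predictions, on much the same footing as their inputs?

The step I'd examine first is the vacuum minimisation. That style of clean-up grew up largely on proteins, and it relies on modest net charge and nearly correct starting geometry. RNA is a polyanion whose fold depends on water and counterions, so unscreened phosphate repulsion could distort it. To spoil a candidate, though, it would have to break pairs or shift helices. Restrained minimisation mostly makes small local adjustments, so that is unlikely even at 720 nucleotides.

Whether the starting geometry is nearly correct depends on the pulling stage. With every particle free, neighbouring stems can move, and steering back could recreate the crossing. However, selecting short segments keeps the disturbance mostly local, and excluded volume resists strands passing back through each other while the overall shape recovers. Any crossing that returns should show up when you run RNAspider on the final atomic model. Deeply threaded cases may stay tangled or come out strained, but those are identifiable individual failures.

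I also wondered whether you might remove real topology, since some natural RNAs do thread a strand through a loop. That would have to be common among your targets to undermine the approach. Interlocked loops are overwhelmingly likely to be modelling artefacts, and native threading is a reason to inspect particular cases, especially known ring-like folds. You would otherwise have discarded these models anyway.

So yes, that outcome would justify keeping the cleared models as candidates on much the same footing as their inputs. I'd expect them to retain roughly their original fold and accuracy, including any errors unrelated to the crossing. Record RMSD to the input, retained base pairs, clashes and backbone geometry, drop the occasional damaged model, and send the rest through your usual ranking. Clearing only half the threaded loops limits your yield without counting against the models you recover.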